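A haematology technician might assume that gentle rotation keeps a blood tube ready for counting. In citrate, it encourages platelets to stick together, and the count slides downward by the hour. A tube's place in the queue therefore affects its result.

Water extracts of dried blood spots drift the other way. Their content of the metabolite NAD+ can climb during frozen storage, probably through enzymes that outlast drying. The gain varies too much for one correction factor to repair it.

Neither sample pauses while its owner is busy.

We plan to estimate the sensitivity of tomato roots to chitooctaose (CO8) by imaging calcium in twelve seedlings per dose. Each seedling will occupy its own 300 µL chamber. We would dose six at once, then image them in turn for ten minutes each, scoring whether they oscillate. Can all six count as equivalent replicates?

The queue gives an unprotected mixture different times to react, and longer waits leave less starting material. The chambers resemble the waiting tubes, with CO8 declining like free platelets and its fragments accumulating like NAD+. Medicago root chitinases can remove about half within 10 minutes. If tomato behaves similarly, later seedlings will see weaker stimuli, and pooling them will understate sensitivity however many we add. Prompt reading alone won't suffice, because the response itself takes time.

1. Dose each seedling separately and start imaging at once.
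2. In a pilot, follow bath CO8 by mass spectrometry, with and without the chitinase inhibitor acetazolamide.
3. If loss is appreciable and the inhibitor slows it, stagger 30-minute pretreatments at 1 mM, and keep 1 mM present with CO8.
4. Schedule solvent-matched and inhibitor-only controls, and pool only seedlings with identical timing and treatment.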